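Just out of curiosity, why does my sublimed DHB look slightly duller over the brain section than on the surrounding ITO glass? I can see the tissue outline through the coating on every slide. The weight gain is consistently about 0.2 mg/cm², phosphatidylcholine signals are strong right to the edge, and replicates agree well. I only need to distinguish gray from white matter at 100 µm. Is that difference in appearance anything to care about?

No, that is normal, and seeing the tissue outline through sublimed DHB is expected. The matrix grows slightly differently on tissue than on smooth ITO, and the section itself scatters light, so the same thin coating looks duller there.

Your 0.2 mg/cm² is a typical loading, and strong phosphatidylcholine signal to the edges with good replicate agreement is the evidence that matters. Sublimed crystals are also far smaller than your 100 µm pixels, so the difference in texture won't limit your separation of gray and white matter. Keep the preparation as it is and carry on imaging.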